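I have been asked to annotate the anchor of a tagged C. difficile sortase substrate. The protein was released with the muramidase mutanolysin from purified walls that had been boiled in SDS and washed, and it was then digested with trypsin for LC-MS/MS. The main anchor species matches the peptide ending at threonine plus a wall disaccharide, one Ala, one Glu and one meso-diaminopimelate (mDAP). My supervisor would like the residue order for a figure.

A rushed drawing could put Glu first just because this is C. difficile and the stem holds a single alanine. That reading belongs to intact cells digested with a presumed amidase such as CD27L, where the lysin or cellular hydrolases can leave sugar-free stems lacking L-Ala.

My material came from enzyme-free walls cut within the glycan, and the disaccharide is still attached. The stem joins muramic acid through position 1, so a cut after L-Ala would have removed the sugars too. The single alanine must be that connecting residue, and the conventional tripeptide assignment stands.

I will proceed normally. I will end the protein's peptide at the sorting-motif threonine, add 372.164 Da for the three stem residues and add the disaccharide in its matching acetylation state. In the spectra I will annotate the sugar losses and look for threonine-containing y ions carrying 172.085 Da, which identify mDAP as the attachment point.

The figure will show L-Ala on the sugar, followed by D-Glu and mDAP. Its legend will say that stereochemistry is inferred from known wall chemistry.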